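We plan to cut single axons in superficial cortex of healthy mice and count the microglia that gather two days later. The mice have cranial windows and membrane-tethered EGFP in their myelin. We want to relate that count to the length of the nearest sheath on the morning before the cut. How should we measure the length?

Fluorescent measurements in an injury experiment raise the question of whether the injury hides what you are measuring. Impaired T cells in tumors, for example, can escape a receptor-binding probe, probably because their receptors are too sparse or weak. In myelin, axon loss can leave faint bridges that are visible by two-photon but look like gaps by confocal, probably inflating the apparent loss.

That dimming has to follow the injury, however, and every length you need precedes it. Your cut cannot affect an image already taken.

Ordinary confocal stacks will do. Image through the window that morning, include both ends of the sheath, trace its full length, and pair that value with the later count.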